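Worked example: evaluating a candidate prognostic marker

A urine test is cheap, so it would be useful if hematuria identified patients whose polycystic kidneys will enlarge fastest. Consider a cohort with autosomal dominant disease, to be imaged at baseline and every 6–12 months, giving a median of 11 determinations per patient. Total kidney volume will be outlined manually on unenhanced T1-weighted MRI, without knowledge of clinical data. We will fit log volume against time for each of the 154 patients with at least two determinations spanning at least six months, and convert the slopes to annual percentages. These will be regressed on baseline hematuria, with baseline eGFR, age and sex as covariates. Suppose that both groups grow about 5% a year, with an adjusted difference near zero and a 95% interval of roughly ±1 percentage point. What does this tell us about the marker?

Let's picture a kidney between scans. Its thousands of cysts slowly add lining cells and secrete fluid, and occasionally a stretched vessel breaks. If the blood reaches the collecting system, we see hematuria for some days, whereas bleeding into a sealed cyst may never reach the urine. So we are comparing a brief event with years of growth, and we might worry that the baseline test misses people who bleed at other times. That could dilute an association with lifetime bleeding, but our question is whether the baseline finding predicts growth. Its intermittency is part of the performance we set out to measure.

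Next, we ask whether the kidney is in a representative state when scanned. A recent bleed could swell a cyst, inflate the first volume and flatten the slope in the hematuria group. Suppose, roughly, that it adds 20 mL to a total of 1,500 mL. That is just over 1% at one time point, against about 30–60% growth over the five to ten years that 11 scans would typically span. It would shift the slope by only about a tenth of a percentage point a year. Blood also makes cysts bright on T1, but we are tracing the outer boundary of the kidney, so those cysts still count.

Finally, a patient with just two scans six months apart gives us a noisy slope, because a few percent of outlining error rivals the true growth. Most patients have much longer series, however, and that noise is already reflected in our interval.

We therefore have an informative negative result. Baseline hematuria does not usefully identify faster kidney enlargement in this cohort once eGFR, age and sex are accounted for. Against growth of about 5% a year, an average difference much beyond one percentage point is unlikely, although a smaller one remains possible. Whether hematuria predicts loss of kidney function is a separate question.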